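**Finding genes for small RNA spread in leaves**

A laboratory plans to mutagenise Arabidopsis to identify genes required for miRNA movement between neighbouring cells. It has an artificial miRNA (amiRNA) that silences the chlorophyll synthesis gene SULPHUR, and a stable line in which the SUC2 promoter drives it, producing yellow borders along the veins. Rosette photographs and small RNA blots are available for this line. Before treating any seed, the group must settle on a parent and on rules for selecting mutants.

The most consequential choice is the promoter. RNA made in companion cells under SUC2 enters sieve elements, mostly through primary plasmodesmata, and unloads in young leaves. Vein bleaching can therefore persist despite serious defects in secondary plasmodesmata, which form across existing walls.

1. **Express the amiRNA from ATML1.** The epidermis has little chlorophyll and joins the mesophyll through secondary plasmodesmata, so visible bleaching requires crossing them.
2. **Select a parent.** Compare several single-locus lines for pale blades with green veins. Higher doses also stunt growth, so choose one that is clearly bleached but fertile. The SUC2 line's amiRNA level is a useful guide.
3. **Validate it.** Express tagged P19, which sequesters small RNA duplexes, from the mesophyll CA1 promoter. It should reduce bleaching, while binding-defective P19 should not.
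4. **Screen the M2 for partial regreening across the blade.** Compare chlorotic area divided by total rosette area with the parent's. Redundancy and the lethality of severe defects make full regreening unlikely.
5. **Measure distribution before discarding anything.** Some movement mutants contain less amiRNA. Divide mesophyll abundance by epidermal abundance, ideally including a hemizygous reporter or biogenesis mutant as a control. A ratio below the parent's suggests impaired movement.
6. **Check that silencing still works.** Require unchanged AGO1 loading. Ideally, SULPHUR mRNA stays at parental levels in the epidermis but rises in whole leaves.
7. **Confirm reduced arrival.** Immunoprecipitate mesophyll P19 and look for less captured amiRNA relative to miR159.
8. **Examine the channels.** Follow carboxyfluorescein from the upper to the lower leaf surface, and count plasmodesmata between layers. Counts within a layer mix primary and secondary channels.

Normal grafts or root movement do not exclude a defect at this interface, and hits may affect trafficking generally. The design's advantage is inferred from few mutants and its hit rate is unknown, so cross candidates into both reporters to check it.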